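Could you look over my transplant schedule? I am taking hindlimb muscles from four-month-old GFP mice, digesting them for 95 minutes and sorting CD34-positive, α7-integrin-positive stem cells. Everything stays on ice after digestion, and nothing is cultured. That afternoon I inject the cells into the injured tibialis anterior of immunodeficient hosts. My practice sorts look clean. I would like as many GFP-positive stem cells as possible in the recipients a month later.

The part I would change is those 95 minutes. Digestion turns on p38 and JNK, so your cells lose survival and grafting capacity before they ever reach the ice. A clean sort will not reveal that.

Block both kinases with freshly added SB202190 at 10 µM and SP600125 at 2.5 µM. Use those concentrations for mincing, digestion, red-cell lysis, staining, sorting and collection. Your harvest dish and washes need one-tenth as much.

Then cut the warm incubation to about 40 minutes. Shake gently every 10 minutes, and at 20 let the fragments sink. Pipette the liquid into ice-cold HBSS with 0.2% BSA and both drugs at full concentration. Give the fragments fresh enzymes and drugs for the remaining 20 minutes, then pool and continue.

Rehearse once beside a DMSO-only sample. Look for less phospho-HSP27 and phospho-c-JUN after digestion, brighter CD34, and roughly twice as many cells having divided after two days in culture. The engraftment evidence is limited, and the shorter digestion's own contribution is unknown, so give some hosts equal numbers of DMSO-only cells.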